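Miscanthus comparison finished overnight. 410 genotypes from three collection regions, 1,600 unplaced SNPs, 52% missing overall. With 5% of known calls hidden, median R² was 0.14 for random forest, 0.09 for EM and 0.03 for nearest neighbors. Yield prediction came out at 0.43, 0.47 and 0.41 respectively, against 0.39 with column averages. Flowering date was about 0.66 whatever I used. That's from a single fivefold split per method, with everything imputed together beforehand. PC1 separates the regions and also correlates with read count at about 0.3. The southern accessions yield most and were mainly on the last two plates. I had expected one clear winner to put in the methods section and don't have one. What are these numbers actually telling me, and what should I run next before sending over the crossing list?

Your numbers say that none of the methods recovers individual calls well, and that there is no demonstrated winner for yield, since gaps of 0.02 to 0.08 from one split could be noise. Median R² values of 0.03 to 0.14 don't rule out a real gain, though. Imputation tends to gain most over column averages under heavy missingness, where R² looks worst, perhaps because faint signals add up across markers. So choose by trait prediction, where EM could really beat random forest despite its lower R². Flowering is probably stable because it is highly heritable and follows regional structure, which survives any imputation.

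The bigger concern is that yield accuracy may mostly reflect recognizing southern accessions. Their advantage may be real, but region, plate and read count overlap, so technical differences could be helping the prediction. Imputing everything together without phenotypes is fine.

First, recalculate accuracy within each region from your existing held-out predictions, and compare the overall figure with a model using region alone. If region alone gives about 0.4 and accuracy within regions is near zero, the markers add little for choosing individuals.

Next, run all four methods on identical fivefold splits, stratified by region and repeated 20 times, with region as a fixed effect. Compare paired differences from column averages within regions for each trait, then add log read count and see whether the rankings move. Plate effects are best checked where one region spans several plates, since blanket correction could remove real southern merit. Also plot heterozygosity against depth, because shallow sequencing undercalls heterozygotes.

Unless that comparison says otherwise, I'd use EM with GBLUP, since it suits unordered markers with heavy missingness, and report the others as a sensitivity analysis. That is a perfectly good methods section.

For the crossing list, favor genotypes that stay in the top 10 to 15% across the methods that predict best and have good field records. Include the best from each region, avoid pairing close relatives, and confirm ploidy and flowering overlap. If prediction within regions is poor, choose mainly on replicated yields. The list needn't wait for more sequencing, but randomize regions across plates next time.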